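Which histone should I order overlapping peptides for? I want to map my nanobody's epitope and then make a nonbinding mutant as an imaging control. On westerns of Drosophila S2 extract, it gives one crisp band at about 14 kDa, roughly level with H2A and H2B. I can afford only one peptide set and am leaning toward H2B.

Such a band can arise from one histone, or from overlapping H2A and H2B that probably reassemble on the membrane. A nanobody requiring that dimer would likely miss every peptide, so delay the order. Using your original conditions, blot each core histone alone beside H2A plus H2B and H3 plus H4, at matched amounts. If one histone suffices, map that one. If only a pair reacts, confirm by soluble-partner overlay and by ELISA of complex versus subunits, since this behavior is sparsely documented. Then map with surface mutations in the assembled complex.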